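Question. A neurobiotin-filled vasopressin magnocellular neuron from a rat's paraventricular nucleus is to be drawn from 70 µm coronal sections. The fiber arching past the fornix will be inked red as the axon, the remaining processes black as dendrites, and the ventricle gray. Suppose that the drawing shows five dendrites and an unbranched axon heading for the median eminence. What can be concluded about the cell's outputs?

Model answer. Only one process was identified, and the rest were named by elimination. Whenever a search stops at its first success, further examples fall into the leftover category, so the result repeats the assumption that there was just one.

Here the leftovers are called dendrites, yet these neurons can have two to four axon-like processes. The drawing supports a projection toward the pituitary, but may overcount dendrites and conceal central outputs.

To conclude more, list every process leaving the soma and proximal dendrites at 100×, and follow each to its end before naming it. Long travel at constant diameter, extensive thin beaded branching or vGluT2 content marks a process as axon-like, whereas beading alone does not. Search beyond myelinated tracts, where label can vanish and reappear. Then report independent origins, collaterals and ambiguous processes separately, as minimums.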